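A procedure intended to make or reveal one molecular form can generate others, which are then easily misidentified.

When PCR copies two splice variants of very different lengths, a long strand can pair with a short one, leaving a loop. These hybrids can run above both true products on a gel, probably because the loop slows them, and pass for additional variants.

When plant metabolites are extracted without buffer, slight acidity turns the precursor arogenate into phenylalanine. Plants rich in arogenate then seem to contain more phenylalanine than they do. In both cases, ordinary working conditions produce part of what is observed.

**Worked case**

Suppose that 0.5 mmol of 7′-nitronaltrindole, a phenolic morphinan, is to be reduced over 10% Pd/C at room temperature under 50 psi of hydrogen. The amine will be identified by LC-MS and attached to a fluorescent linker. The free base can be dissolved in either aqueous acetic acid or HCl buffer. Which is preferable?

Like the plant extract, the medium is meant simply to hold a compound in solution. Like the PCR strands, that compound has more than one way to react, since it carries an electron-rich phenol as well as a nitro group. Any side reaction will leave less of the desired amine than the crude weight suggests.

The comparison cannot say what will form. That is a particular fact: in HCl buffer, this reduction can yield a monochlorinated amine, probably substituted on the phenol ring. The evidence is qualitative and the mechanism unknown. Unlike a DNA hybrid, this product cannot be melted apart, so it must be prevented or removed.

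Choose acetic acid, and keep to the free base, since a hydrochloride would bring chloride back. In positive-ion LC-MS, expect the target at 430.21. Before assigning an impurity to over-reduction (+2 Da), search for the +34 Da product at 464.17 and 466.17, in a ratio near 3:1. Separate any that appears before adding the linker.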